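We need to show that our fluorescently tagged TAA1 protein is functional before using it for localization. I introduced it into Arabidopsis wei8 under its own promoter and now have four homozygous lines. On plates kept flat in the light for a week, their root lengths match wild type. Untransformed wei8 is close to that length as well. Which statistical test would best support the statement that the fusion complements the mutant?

No test can establish complementation from these plates, because an inactive fusion would give much the same lengths. You first need conditions in which wei8 clearly fails.

Put wild type, untransformed wei8 and the tagged lines together on replicate plates. Stratify at 4°C for three days and trigger germination with two hours of light. Then grow them vertically at about 22°C, with three days in the dark and four in uninterrupted light. Upright growth combined with this switch should leave wei8 with misdirected roots and degenerating meristems, a much clearer contrast than flat plates offer.

From photographs of undisturbed plates, calculate each tip's depth below the root base divided by root length. Count degenerated meristems by confocal microscopy after propidium iodide staining. A functional fusion should bring both measures toward wild type. Compare each line with both controls, treating plates as replicates.

The size of this effect is not well established, so verify it in your untransformed wei8. If that control looks healthy, adjust orientation and lighting before judging the fusion.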